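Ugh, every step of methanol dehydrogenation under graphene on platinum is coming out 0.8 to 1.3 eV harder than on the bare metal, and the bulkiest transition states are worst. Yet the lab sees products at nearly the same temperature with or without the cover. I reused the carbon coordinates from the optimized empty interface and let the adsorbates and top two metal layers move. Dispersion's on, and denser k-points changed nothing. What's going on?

It sounds as though the graphene is frozen at its empty interface height, so you are squeezing the adsorbates under a rigid lid. That gap is only about 3.3 Å on platinum. Real graphene lifts to make room, which explains why your bulkiest transition states suffer most.

To check, inspect the carbon forces with constraints removed, where you should see an upward push above the adsorbate. Then free all the carbons, raise the sheet by 2 to 3 Å, and relax the endpoints of your worst step before repeating its saddle search. Keep about 15 Å of vacuum above it.

A free sheet can also slide to suit each state, which real graphene may not do, so repeat that step with the carbons' x and y fixed at their starting values and z free. If the barriers differ, run the pathway both ways, keeping the energies separate, and see whether the predicted rate changes.

If a large penalty survives, consider these in order:

- A small cell forces the sheet to bend sharply or lift entirely for one molecule. Try a larger cell or a realistic coverage of intercalated CO, which props the gap open.
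- Your reference may include the cost of opening the gap. Measure each barrier from its own covered reactant, and report intercalation separately.
- The products may come from bare patches or graphene edges. See whether the measured yield falls as the cover approaches completion.

Similar reaction temperatures suggest barriers within roughly 0.1 eV, provided the chemistry happens underneath and product desorption isn't setting the temperature.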